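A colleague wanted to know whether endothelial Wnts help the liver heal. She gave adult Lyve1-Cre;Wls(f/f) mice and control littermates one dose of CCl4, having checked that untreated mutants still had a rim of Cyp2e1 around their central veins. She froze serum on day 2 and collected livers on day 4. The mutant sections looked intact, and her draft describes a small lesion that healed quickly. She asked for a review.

An intact section can come from a liver that healed or one that was never damaged. Endothelial Wls deletion before a single CCl4 dose can prevent detectable injury despite residual Cyp2e1, so her healing claim is unsupported. She should assay the frozen serum for ALT/AST against dosed controls and undosed mutants. Staining cannot substitute, because other zonation mutants sustain reduced or unchanged injury. To test healing, she should use Cdh5-CreERT2, give CCl4 before three daily tamoxifen doses, and confirm comparable day 2 enzyme rises before comparing recovery.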